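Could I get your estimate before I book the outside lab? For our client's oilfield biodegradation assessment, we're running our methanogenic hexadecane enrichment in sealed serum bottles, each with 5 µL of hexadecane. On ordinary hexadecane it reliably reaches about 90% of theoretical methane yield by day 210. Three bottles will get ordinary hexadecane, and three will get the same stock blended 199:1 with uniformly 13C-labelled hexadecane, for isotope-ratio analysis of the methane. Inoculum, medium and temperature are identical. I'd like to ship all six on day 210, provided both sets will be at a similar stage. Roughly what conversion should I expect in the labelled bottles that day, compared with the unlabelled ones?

We can start with how much actually differs between the bottles. Five microlitres of hexadecane is about 3.9 mg, or 17 µmol, and at 199:1 only about 25 nL of that is labelled material. The other 99.5% is the stock our enrichment already degrades reliably. Overall, we are raising the carbon-13 content from about 1.1% to 1.6%.

We would naturally assume the labelled material is biologically equivalent, so let us try the opposite. Heavy carbon reacts slightly more slowly, and a syntrophic community living on narrow energy margins might accumulate a small handicap over seven months. But carbon isotope effects are typically a few percent, and at the initial activation step they would apply to just one molecule in 200. Even if the labelled molecules were never touched, we would lose only about half a percentage point of conversion. Downstream, the methanogens see carbon barely different from their usual supply.

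A stronger case is that the labelled product carries a synthesis impurity that lengthens the lag. That could matter with neat labelled substrate, but we are adding only about 20 µg. An impurity at 1% would contribute 0.2 µg per bottle, or a few micrograms per litre in tens of millilitres of medium. It would have to be exceptionally potent to hold back the culture, and nothing here suggests that.

Could blending change access to the oil? The two forms mix completely and have practically the same solubility and melting point, so we should get the same droplet area and mass transfer. Ordinary scatter in dispensing 5 µL and in inoculum activity will outweigh these effects, and it applies equally to both sets.

We should expect about 90% of theoretical methane yield in the labelled bottles on day 210, the same as the unlabelled ones within normal bottle-to-bottle variation. I am confident of that at this small label fraction. Book the outside lab and ship all six on day 210.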